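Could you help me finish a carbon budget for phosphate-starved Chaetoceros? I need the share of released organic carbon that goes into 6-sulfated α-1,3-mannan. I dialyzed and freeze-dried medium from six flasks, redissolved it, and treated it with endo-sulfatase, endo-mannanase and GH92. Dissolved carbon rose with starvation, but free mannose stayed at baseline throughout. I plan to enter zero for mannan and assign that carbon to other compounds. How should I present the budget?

Leave that entry as inconclusive, because active enzymes can fail completely on exudate that has only been concentrated and desalted. First enrich the mannan by anion exchange, starting with a 1.35 M NaCl wash and a 2.5 M elution, then desalt and digest again. These enzymes mainly release mannose-6-sulfate, so add an exo-acting mannose-6-sulfate sulfatase before measuring mannose. Calculate the carbon share from calibrated, control-subtracted values corrected for column recovery. Evidence for the interference is limited, so accept "not detected" only if mannan spiked into your purified sample responds as it does in buffer.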